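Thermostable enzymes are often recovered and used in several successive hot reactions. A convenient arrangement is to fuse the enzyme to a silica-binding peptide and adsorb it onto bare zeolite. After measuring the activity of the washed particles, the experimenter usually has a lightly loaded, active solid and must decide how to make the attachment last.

Crosslink with 10% glutaraldehyde for 1.5 hours at 4 °C and pH 6. The customary 0.5% may retain only about half as much activity against an eluent, because the amine-free support requires an extensive network between proteins. Insufficient crosslinking is thus the greater danger. Verify retention with three five-minute exposures to 1 M betaine, pH 6, which should strip an untreated control, and assay both liquid and solid. Evidence for this dose is narrow. Where material permits, test 0.5% to 10% and adopt the lowest concentration giving active particles and inactive eluates.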